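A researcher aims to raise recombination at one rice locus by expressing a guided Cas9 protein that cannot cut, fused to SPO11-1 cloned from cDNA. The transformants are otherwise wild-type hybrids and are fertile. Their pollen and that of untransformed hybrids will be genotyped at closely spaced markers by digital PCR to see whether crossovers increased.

**What would a quick verdict of "targeting fails" overlook?** The cDNA fusion may be inactive, with native SPO11-1 supplying the fertility.

**How should the construct be made and validated?** Use the genomic sequence, introns included, and require rescue of sterile spo11-1 homozygotes against dCas9-only controls.

**How should the pollen be compared?** Assay mixed parental pollen simultaneously, because false recombinants can equal real ones. Using rates per genotyped nucleus, calculate (test − mixture)/(control − mixture). Stimulation is inconsistent across laboratories, so verify any gain in progeny.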